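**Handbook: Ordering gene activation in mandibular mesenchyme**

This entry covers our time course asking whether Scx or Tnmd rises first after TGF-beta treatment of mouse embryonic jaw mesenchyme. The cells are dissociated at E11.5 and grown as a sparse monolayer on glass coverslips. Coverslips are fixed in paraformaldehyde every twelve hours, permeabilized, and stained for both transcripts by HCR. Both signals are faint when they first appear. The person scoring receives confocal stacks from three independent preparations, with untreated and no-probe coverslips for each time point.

Score these coverslips as they are. Onset calls become suspect when a weak transcript is sought in the dense facial tissue of a fixed, intact embryo. Early expression can be missed there, possibly because probes reach it poorly, and the dates should then come from fresh-frozen sections. These cells lie in a single layer, each directly bathed in reagent. No tissue covers them, so sectioning has nothing to offer.

1. Confirm that each channel was imaged with constant settings throughout the series. A change in laser power or gain can look like induction.
2. Set a detection threshold for each channel from the no-probe coverslips. Autofluorescence differs between channels, so one shared cutoff could favor one gene.
3. Hide the time labels and choose fields using the nuclear stain. This keeps expectations from steering which cells are counted.
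4. Measure both signals in each cell, and divide positive cells by total cells for each gene. Using fractions keeps growth of the culture from being mistaken for activation.
5. Compare treated and untreated coverslips at each time. Some cells may already express Scx at plating, and culture alone can alter expression.
6. Record the first time at which each gene consistently exceeds its untreated control across preparations. The preparation is the replicate, because cells on one coverslip share their history.
7. Report the order of detection, the culture format, and the sampling interval. If both genes rise in the same interval, call the order unresolved and collect more closely within that window, since twelve-hour sampling may not separate them.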